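What if the fraction you collect leaves out the thing you care about?

Bacterial films are measured by staining them and extracting the dye into ethanol. Treated films can retain more dye than controls, so a real gain in staining stays on the glass and never reaches the reader.

Protein-bound DNA is mapped by collecting the layer between two liquids. In some bacteria, regions carrying silencing proteins are scarce there, probably because they move elsewhere, and a search for enrichment overlooks them. In both methods, recovery varies with the nature of the target.

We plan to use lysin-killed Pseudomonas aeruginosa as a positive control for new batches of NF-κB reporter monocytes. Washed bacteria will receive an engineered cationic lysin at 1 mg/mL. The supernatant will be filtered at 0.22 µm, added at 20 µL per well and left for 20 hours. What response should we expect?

This plan also keeps one fraction and lets it represent the whole.

| Case | Measured | Missed |
|---|---|---|
| Film | Ethanol extract | Tightly held dye |
| DNA | Middle layer | Certain bound regions |
| Lysate | Filtrate | Possibly lysin-bound aggregates |

The comparison suggests a low reading, which could get healthy reporter cells rejected. It cannot say how low. As a particular fact, known for one lysin and strain, filtration can take a clear response right down to baseline. Filtered broth from untreated bacteria can stay strongly active, so it offers no reassurance.

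Unlike the dye, this activity has no established recovery step, so avoid losing it. Make the control from unfiltered supernatant. Plate 100 µL, neutralising the lysin, and accept it only if nothing grows after at least overnight at 37°C. Use filtrate solely as a paired sample, over several dilutions in triplicate.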